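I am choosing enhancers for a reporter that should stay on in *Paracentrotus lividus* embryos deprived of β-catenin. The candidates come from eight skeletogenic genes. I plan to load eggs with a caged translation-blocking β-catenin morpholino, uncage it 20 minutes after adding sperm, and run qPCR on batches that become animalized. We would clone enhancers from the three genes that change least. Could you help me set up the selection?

Base your selection on plain morpholino injected into unfertilized eggs. In this species, your schedule leaves skeletogenic transcripts near control levels even though most embryos become animalized. Blocking before fertilization removes those transcripts, so your ranking could send you cloning enhancers from genes that need β-catenin.

Compare the early block with controls, and verify that it eliminates the skeletogenic marker *tbr* and the endoderm marker *foxA*. Measure each candidate by qPCR and in situ hybridization. Clone only from genes that keep both their level and their pattern. If none does, find other candidates.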